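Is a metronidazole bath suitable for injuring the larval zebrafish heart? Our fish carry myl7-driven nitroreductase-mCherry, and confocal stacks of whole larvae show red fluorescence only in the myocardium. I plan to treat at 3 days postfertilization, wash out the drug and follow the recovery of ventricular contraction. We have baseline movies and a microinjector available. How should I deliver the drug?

Best answer: Use the bath. Delivery becomes a concern when the driver also labels cells you need to preserve, as gfap does in the central nervous system. A bath then exposes both populations, whereas caudal vein injection can favor ablation in the heart. Your larvae express nitroreductase only in the myocardium, so the promoter already supplies the selectivity. Pilot the bath concentration and duration, confirm cardiomyocyte loss, then wash out and follow contraction. Include vehicle-treated transgenic larvae as your baseline and drug-treated nontransgenic siblings to check for toxicity.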